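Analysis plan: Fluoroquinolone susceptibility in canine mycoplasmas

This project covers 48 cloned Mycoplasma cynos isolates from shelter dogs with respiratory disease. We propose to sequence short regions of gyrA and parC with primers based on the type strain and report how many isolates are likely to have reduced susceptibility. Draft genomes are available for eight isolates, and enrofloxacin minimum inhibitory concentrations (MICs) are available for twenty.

A quick tally could wrongly count isolates as susceptible if their mutation lies in a gene copy that the primers miss. This happens in M. bovirhinis, where the divergent homolog parC′ often carries the Ser80 change while parC reads as wild type. There, low susceptibility is predicted from a GyrA Ser83 change plus a Ser80 change in either homolog (Escherichia coli numbering). That rule rests on association and may not transfer to M. cynos, so we will check first.

1. Before ordering primers, we will search the field genomes with ParC by tblastn under genetic code 4, retaining divergent hits other than GyrA.

2. We will amplify gyrA and each homolog found separately in every isolate, placing primer 3′ ends at flanking differences and confirming the products by sequencing. If only parC is found, we will begin with two reactions.

3. We will compare genotypes with MICs before adopting any rule. An isolate with a high MIC but wild-type or unamplifiable parC will undergo genome sequencing, since eight genomes cannot exclude another homolog.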